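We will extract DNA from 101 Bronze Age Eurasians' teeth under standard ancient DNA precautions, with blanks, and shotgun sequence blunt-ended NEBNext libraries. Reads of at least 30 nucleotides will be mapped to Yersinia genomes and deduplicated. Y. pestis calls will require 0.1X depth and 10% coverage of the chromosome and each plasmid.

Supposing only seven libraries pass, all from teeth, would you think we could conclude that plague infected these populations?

At 0.1X, a 4.6 Mb chromosome requires several thousand distinct short reads, and requiring every plasmid helps separate Y. pestis from its relatives. Could modern DNA supply those reads? Y. pestis is not an ordinary reagent contaminant, and stray PCR products could not cover a tenth of its chromosome. Whole genomic DNA would have to breach the clean laboratory and reach seven libraries in quantity while sparing the blanks and most samples handled alongside them. That is very unlikely, and the same reads allow routine confirmation of age through terminal C-to-T damage. So yes, with clean blanks, you could conclude that plague infected these seven people and was present in their populations.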